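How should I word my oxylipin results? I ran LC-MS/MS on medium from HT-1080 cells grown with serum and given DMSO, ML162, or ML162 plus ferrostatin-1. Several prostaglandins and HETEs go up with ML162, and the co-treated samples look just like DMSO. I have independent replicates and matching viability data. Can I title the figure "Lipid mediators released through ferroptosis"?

Not yet, because looking like DMSO does not establish rescue. Ferrostatin-1 can reduce the prostaglandins that healthy cells make. Imagine that it halves production in any cell while ML162 doubles it. Co-treatment would land exactly on DMSO with the doubling intact. Basal suppression is known from mouse fibroblasts, so you need to find its size in your line.

Rerun your three groups alongside ferrostatin-1 alone and cell-free medium, matching serum and incubation time. If ferrostatin-1 alone makes a negligible difference, your reading of the rescue stands. Otherwise, compare ML162/DMSO with co-treatment/ferrostatin-1 alone, using the interaction in a two-way ANOVA on log concentrations. You want the latter ratio close to one and clearly smaller than the former. Similar ratios settle nothing about dependence.

Call a lipid released only if ML162 samples exceed both DMSO and cell-free medium. Your HETEs might simply be serum lipids that dead cells no longer remove.

For now, write that the lipids rose with ML162 and stayed at control levels with co-treatment, and that suppression of basal production was not excluded.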